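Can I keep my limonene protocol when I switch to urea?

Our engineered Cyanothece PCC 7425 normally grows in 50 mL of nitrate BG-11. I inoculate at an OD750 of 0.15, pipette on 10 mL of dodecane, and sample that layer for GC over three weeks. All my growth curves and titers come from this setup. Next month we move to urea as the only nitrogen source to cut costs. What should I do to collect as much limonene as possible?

Best answer: Let the urea cultures grow for about 72 hours before adding dodecane. This strain barely notices the solvent on nitrate, but dilute cultures on urea are inhibited by it. That setback costs more limonene than you save by trapping the little they probably make early on. Recheck tolerance whenever you change medium by running immediate, delayed and no overlay in triplicate. Compare growth with the solvent-free flasks, and pick the timing that recovers the most product per culture volume. The evidence is limited, so treat 72 hours as a starting point.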